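A fly geneticist would naturally suppose that two drivers named for GABA neurons hit the same cells. From my reading, they overlap only partly with GABA staining in larvae, and one includes the insulin-producing cells that control growth. Matching effects on body size can therefore come from different neurons.

A zebrafish pacemaker reporter has a similar weakness. It also marks the heart's outer cells, which accumulate in one double mutant and imitate pacemaker expansion. One clue is timing, as their signal appears later than the real thing. Both tools are named after just part of what they label.

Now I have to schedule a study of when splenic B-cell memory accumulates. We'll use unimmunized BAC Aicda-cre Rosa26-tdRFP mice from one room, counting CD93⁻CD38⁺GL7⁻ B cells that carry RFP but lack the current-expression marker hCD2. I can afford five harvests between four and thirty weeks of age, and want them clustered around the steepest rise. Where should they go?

My memory reporter may also be named after a minority of its cells. The equivalents of the insulin cells and outer heart cells are naive B cells that triggered Cre during development. Here the misleading signal would come early, unlike the fish's. I could conclude that memory is largely established in juveniles and spend my harvests before the real rise.

In young mice, developmental labelling can supply most of this gate. Excluding CD93 removes transitional cells, but not the red naive cells that they become. Since labs don't all see this, I'll pilot an early, a middle and a late age before fixing dates.

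In every mouse I'll divide the labelled fraction of transitional T2 cells by that of mature non-germinal-centre cells, as a rough estimate of development's share. I'll count cells as switched memory only if they are also IgM⁻IgD⁻ and IgG- or IgA-positive, accepting that unswitched memory drops out. The harvests will go where that count climbs fastest.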